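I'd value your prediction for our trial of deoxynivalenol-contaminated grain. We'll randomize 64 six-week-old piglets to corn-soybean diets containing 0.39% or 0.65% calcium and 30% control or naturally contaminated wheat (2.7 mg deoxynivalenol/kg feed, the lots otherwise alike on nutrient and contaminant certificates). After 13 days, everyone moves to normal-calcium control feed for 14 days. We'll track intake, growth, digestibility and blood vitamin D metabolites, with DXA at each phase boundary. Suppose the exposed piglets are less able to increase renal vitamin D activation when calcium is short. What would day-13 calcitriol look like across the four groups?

I'd start with the calcium. At 0.39%, fast-growing piglets are well short of their needs, so parathyroid hormone should rise and induce renal 1α-hydroxylase. Calcitriol responds within hours to days, which makes 13 days plenty. At 0.65% there is much less demand on that system, so a defect in increasing activation should show mainly on the low-calcium diet.

I do wonder about appetite, since 2.7 mg/kg deoxynivalenol might cut intake by roughly 10 to 20%. Could eating less calcium drive calcitriol up enough to hide the defect? Slower growth would also reduce skeletal demand, offsetting much of that. Both exposed groups should eat less, and the 40% difference in dietary calcium between them remains. It might move their values a little, but I wouldn't expect it to change the pattern, and you will have the intake records. Your 25-hydroxyvitamin D measurements will also show whether precursor supply is comparable.

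The informative comparison is then the calcium-by-toxin interaction, meaning how far calcitriol rises with calcium restriction on each wheat.

On your supposition, day-13 calcitriol should be highest in the low-calcium, control-wheat group. The low-calcium, contaminated-wheat group should be lower, though probably still above the normal-calcium groups unless the impairment is severe. The two normal-calcium groups should be lowest and fairly close together, so the rise with calcium restriction will be smaller in exposed piglets.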